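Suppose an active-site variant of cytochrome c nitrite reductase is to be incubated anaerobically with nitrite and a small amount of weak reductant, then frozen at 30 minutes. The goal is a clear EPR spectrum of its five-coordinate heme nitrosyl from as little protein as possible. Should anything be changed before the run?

**Likely problem:** The spectrum will be usable, but half or more of the possible signal may be missing.

**Fix:** At 30 minutes, add 30 equivalents of the NO donor DEANO (1.8 mM for 60 µM enzyme). Continue the anaerobic incubation for 60 minutes before freezing. In one variant at least, this multiplies the nitrosyl signal by two to three and leaves the sites about fully occupied, without using more protein. Make the donor and the extra hour your routine for this sample and for similar variants with little reductant.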